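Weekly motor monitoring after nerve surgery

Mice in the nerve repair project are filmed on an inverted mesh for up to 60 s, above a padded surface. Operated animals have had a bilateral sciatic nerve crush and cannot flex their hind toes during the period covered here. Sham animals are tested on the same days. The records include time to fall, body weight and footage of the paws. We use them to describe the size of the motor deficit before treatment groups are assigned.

Use latency to fall as the main measure, and score limp, dangling hindlimbs as impairment. Hanging by the forelimbs can indicate good function when the comparison is between healthy mice and ataxic mice that can still grip. Our operated animals cannot close their hind toes around the wire, so the ordinary interpretation applies.

1. Score coded recordings in random order, because knowledge of the surgery can influence borderline calls.
2. Time each trial from inversion until the mouse drops. Shorter times indicate a larger deficit, as the forelimbs must carry weight that the hindpaws would normally share.
3. Mark trials that reach 60 s and report their number, since the true hanging time is unknown for those animals.
4. Record the time during which the hindlimbs hang without an effective grasp, and divide it by total hanging time. This allows short and long trials to be compared.
5. Compare operated and sham mice from the same day, with body weights alongside, because both practice and load can affect how long a mouse holds on.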